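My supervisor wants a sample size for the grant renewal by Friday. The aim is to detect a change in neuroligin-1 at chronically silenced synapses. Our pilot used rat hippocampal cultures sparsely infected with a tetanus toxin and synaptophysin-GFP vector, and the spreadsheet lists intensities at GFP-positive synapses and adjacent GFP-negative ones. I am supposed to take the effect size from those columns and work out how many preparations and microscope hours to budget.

The whole budget depends on whether that second column represents active synapses. Toxin can cleave VAMP2 below the expression needed to see GFP, so no intensity cutoff guarantees this. With a silent fraction f, the pilot difference shrinks to about (1 − f) of its true value. Required replication scales roughly with the inverse square of the effect, so halving it would quadruple my budget, only to estimate the wrong quantity precisely.

I will instead cost a comparison of GFP-positive synapses in toxin cultures against GFP-positive synapses in reporter-only sisters, infected equally sparsely on the same day and sampled on GFP-negative cells. I will power it for the smallest worthwhile change, using variation between coverslips within preparations.

I cannot borrow f, since the evidence is qualitative and from one system. I will budget for bassoon and intact-VAMP2 staining, selected blind to VAMP2. The negative fractions among neighbors (q), labeled toxin terminals (s) and toxin-free terminals (b) give f ≈ (q − b)/(s − b). FM loading and network activity checks go in too, and I will not promise proof of synapse specificity.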